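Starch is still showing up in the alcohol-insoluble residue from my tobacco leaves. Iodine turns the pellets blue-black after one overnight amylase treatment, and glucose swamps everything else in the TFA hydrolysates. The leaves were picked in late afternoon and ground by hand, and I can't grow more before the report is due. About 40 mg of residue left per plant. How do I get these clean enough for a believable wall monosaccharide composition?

Your residue should be recoverable. Afternoon leaves are loaded with starch, and most likely it wasn't fully gelatinised or remains shut inside unbroken cells. Tired enzyme is less likely, and you can check that it clears the iodine reaction of boiled starch within minutes.

Try this on 10 mg from one plant before committing the others:

- Ball mill the dry residue to a fine flour, about two minutes at 30 Hz.
- Suspend in 1 mL of 0.1 M sodium acetate, pH 5, with 5 mM calcium chloride, and gelatinise at 85°C for 20 minutes.
- Add about 30 U thermostable alpha-amylase and hold for another 30 minutes.
- Cool to 50°C, add about 10 U high-purity amyloglucosidase and mix for two hours.
- Add four volumes of ethanol, chill for an hour and spin, which recovers dissolved pectin.
- Wash three times with 70% ethanol to remove glucose, then with acetone, and dry.

Stain a speck with iodine under the microscope before hydrolysing 2 mg. If it still darkens, heat in 90% DMSO at 90°C for 20 minutes, dilute tenfold with buffer, then digest and precipitate again. Treat all plants identically.

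Some glucose should remain, from xyloglucan and amorphous cellulose. If it still dominates at the deadline, report the other sugars as mol% excluding glucose and explain why.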